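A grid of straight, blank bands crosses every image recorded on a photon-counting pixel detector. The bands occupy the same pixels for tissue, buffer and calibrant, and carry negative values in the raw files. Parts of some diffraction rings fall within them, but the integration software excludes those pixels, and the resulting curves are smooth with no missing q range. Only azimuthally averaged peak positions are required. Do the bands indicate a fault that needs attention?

No, the bands are the normal gaps between the detector's modules. There are no working pixels there, so the file holds placeholder values to preserve the geometry. A photon count cannot be negative, which makes a negative number a convenient flag. On PILATUS detectors, for example, gaps are marked -1 and bad pixels -2.

Your software is handling them correctly. It averages the valid pixels at each q, so losing part of a ring costs only a little counting precision. With smooth curves, complete q coverage and calibrant peaks at their expected positions, you can go ahead and fit the peaks. There is no need to fill the gaps or repeat any measurements.

Save the mask with the calibration, since another program or your own script might treat the negative values as counts. If a future oriented sample puts a narrow arc inside a gap, rotate the sample or take a second exposure with the detector shifted diagonally by enough to clear both sets of bands.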